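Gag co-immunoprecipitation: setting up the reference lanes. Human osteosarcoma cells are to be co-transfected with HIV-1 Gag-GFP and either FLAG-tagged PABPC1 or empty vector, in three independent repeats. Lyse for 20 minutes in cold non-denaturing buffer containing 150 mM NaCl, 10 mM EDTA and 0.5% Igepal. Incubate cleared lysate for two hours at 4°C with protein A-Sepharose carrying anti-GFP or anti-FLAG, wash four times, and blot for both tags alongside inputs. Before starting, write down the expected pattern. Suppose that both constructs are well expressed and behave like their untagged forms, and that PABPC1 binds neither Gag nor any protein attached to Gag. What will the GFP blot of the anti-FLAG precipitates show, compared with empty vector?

The obvious expectation is a blank GFP blot in both lanes, since PABPC1 has no protein contact through which to bring down Gag.

However, both proteins bind RNA. PABPC1 coats poly(A) tails, and Gag binds cellular mRNAs through its nucleocapsid domain, so one transcript can carry both. The bridge would have to survive the procedure, and here it should: the lysis is cold and mild, the salt is physiological, and no nuclease is added. EDTA dissociates ribosomes but does not strip either protein from RNA under these conditions.

Split each lysate and treat half with RNase A/T1 before precipitation, confirming digestion and equal FLAG-PABPC1 recovery. Use these enzymes because Benzonase needs magnesium, which the EDTA removes. Digestion should reduce the Gag signal to about background.

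For the protocol as written, expect a Gag-GFP band at roughly 80 to 85 kDa in the FLAG-PABPC1 precipitate, with little or none in the empty-vector lane. The proteins will co-precipitate through shared RNA without binding each other.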